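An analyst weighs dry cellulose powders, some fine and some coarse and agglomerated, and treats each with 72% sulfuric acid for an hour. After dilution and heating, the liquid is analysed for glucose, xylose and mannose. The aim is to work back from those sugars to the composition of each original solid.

Only dissolved material reaches the detector. Suppose hemicellulose mass H is fully recovered, but only a fraction f of glucan mass G is. Hemicellulose's apparent share becomes H/(fG + H), which grows as f falls.

Coarse agglomerates can keep f below one despite unremarkable crystallinity. To raise it, ball-mill, dry and swell for four hours at room temperature. That duration is tentative, so verify against one hour that fG grows while H stays constant. Finally, divide fG + H by the weighed dry mass and report the shortfall, since several percent can remain.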